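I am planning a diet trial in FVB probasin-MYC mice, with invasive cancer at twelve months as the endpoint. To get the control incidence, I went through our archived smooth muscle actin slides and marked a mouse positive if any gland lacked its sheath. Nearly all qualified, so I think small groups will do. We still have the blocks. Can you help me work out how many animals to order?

Re-estimate that incidence first, because an inflated baseline could leave the trial underpowered. Sheath loss is common in pre-invasive cribriform glands, which usually still have basal cells. Recut the blocks for p63 or keratin 5, using benign glands as controls. A mouse has unequivocal cancer only when glands infiltrate and lack basal staining entirely on two levels. Tabulate tiny stromal buds from cribriform glands separately, even if their nuclei look milder than those in earlier lesions. Then calculate group sizes from whichever endpoint you prespecify. The strict one will probably need many more mice.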